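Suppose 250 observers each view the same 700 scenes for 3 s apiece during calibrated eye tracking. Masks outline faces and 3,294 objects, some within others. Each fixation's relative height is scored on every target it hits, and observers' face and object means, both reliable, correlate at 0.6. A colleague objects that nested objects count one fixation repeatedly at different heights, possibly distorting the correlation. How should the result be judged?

The obvious reading is that people who look higher on faces also look higher on objects. Nesting could undo this if many of the same fixations fed both means, but one object lying within another only repeats a fixation within the object mean. That alters its weighting without creating a link to the face score. Faces lying inside object masks could create one, but should be a small minority in ordinary scenes. Everyone is also scored against the same masks, and a higher fixation scores higher on both the inner and outer object. The correlation of 0.6 therefore stands as evidence of a vertical looking tendency shared across faces and objects.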